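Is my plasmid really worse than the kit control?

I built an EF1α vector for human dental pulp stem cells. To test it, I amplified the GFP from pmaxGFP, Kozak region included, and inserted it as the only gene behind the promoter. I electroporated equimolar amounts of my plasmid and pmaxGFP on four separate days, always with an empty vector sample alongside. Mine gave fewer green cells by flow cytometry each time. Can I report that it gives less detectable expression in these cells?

Best answer: Yes, and you can use the data you already have.

A comparison with pmaxGFP becomes misleading when the two plasmids encode different fluorescent proteins. Even a close relative such as TurboGFP can give dimmer cells, more of which are lost in autofluorescence, so its vector seems to transfect poorly. In that case you would have to put one reporter into both backbones first. However, you took your GFP from the control itself, kept its translation start context, and expressed it as a single gene. The reporters are already identical, so there is nothing to reclone.

Go ahead with the ordinary analysis.

1. Gate live single cells, and set each day's positive threshold with that day's empty vector sample. Apply it to both plasmids.
2. Record the percentage positive and the fluorescence intensity for each sample.
3. For each readout, divide your vector's value by the pmaxGFP value from the same day. Cell density, passaging and reagents can move results about twofold, so keep the days paired.
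4. Report the four ratios with their average and spread. Since you used equimolar DNA and the same insert, ratios consistently below one reflect a real difference between the vectors.
5. Look at whether the green population runs into the negative peak. If it does, mention that the percentage depends on brightness and probably misses weak expressers.

Your proposed wording is right. Saying that less DNA got into the cells would be a further claim, and it would need an independent measurement such as plasmid qPCR on isolated nuclei.

If you want to improve the vector, test the promoter and intron first. Your EF1α promoter differs from the control's CMV promoter, and changes in that region can alter both readouts severalfold.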